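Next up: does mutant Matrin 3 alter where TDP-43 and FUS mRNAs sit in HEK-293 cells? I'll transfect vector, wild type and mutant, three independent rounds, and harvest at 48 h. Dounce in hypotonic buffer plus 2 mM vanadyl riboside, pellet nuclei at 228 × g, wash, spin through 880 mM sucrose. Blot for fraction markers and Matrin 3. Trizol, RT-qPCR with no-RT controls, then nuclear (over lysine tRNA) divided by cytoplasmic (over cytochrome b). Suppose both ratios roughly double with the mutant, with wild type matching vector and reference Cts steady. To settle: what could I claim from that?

The first question is whether altered expression or decay could double the ratio. In a simple steady state, nuclear mRNA equals synthesis divided by the export rate constant, and cytoplasmic mRNA equals synthesis divided by the decay constant. Synthesis therefore cancels. With rough nuclear residence times of tens of minutes and cytoplasmic lifetimes of several hours, 48 hours should allow the pools to settle. Decay does not cancel: an illustrative 30-minute residence and five-hour lifetime give a ratio of 0.1, which becomes 0.2 if either residence doubles or lifetime halves. Both are real changes in distribution, but their causes differ. The existing data help separate them, since at constant synthesis slower export raises the nuclear signal, whereas faster decay lowers the cytoplasmic signal.

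Fractionation error is the other candidate. With that same starting ratio, roughly an extra tenth of the cytoplasm would have to follow the nuclei, only in the mutant and in all three rounds. After a wash and a sucrose cushion that is unlikely, and it should show on the marker blots. The references would similarly need a combined shift of about one cycle, which their steady Cts exclude. Because the references differ between fractions, the ratio is a relative index and cannot give the percentage of mRNA in the nucleus.

The supportable claim is that mutant Matrin 3 shifts TDP-43 and FUS mRNAs towards the nucleus, roughly doubling their nuclear-to-cytoplasmic ratios in HEK-293 cells, while wild type does not, given comparable expression on the Matrin 3 blot. That answers the question of where they sit. It is consistent with impaired export, especially if nuclear levels rise, but naming export as the cause would need half-life or pulse-labelling measurements, with primers that distinguish mature from incompletely spliced transcripts.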